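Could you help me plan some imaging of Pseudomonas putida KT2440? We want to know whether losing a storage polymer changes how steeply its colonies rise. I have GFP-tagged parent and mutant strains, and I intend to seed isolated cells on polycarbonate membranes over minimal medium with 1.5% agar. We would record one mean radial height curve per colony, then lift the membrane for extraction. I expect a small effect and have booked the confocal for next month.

Use that month to settle whether you need a nonmotile background. KT2440 has flagella, and firm agar underneath a membrane cannot be trusted to restrain cells on top. E. coli K-12 can move on PVDF filters, producing uneven colonies whose variation obscures small effects. That knowledge is qualitative and may not carry over to your species or membrane, so test it.

First, make a *fliC* deletion in the tagged parent to remove flagellin, leaving adhesin and other matrix genes alone.

Next, grow both versions from well-separated single cells on plates of equal agar volume. At about 24 hours, inspect their outlines, trace heights along several directions, and superimpose colonies from independent cultures.

If the deletion gives rounder, more repeatable colonies, put your polymer mutation into that background and compare it with the ΔfliC parent at the same age. Examine local slopes as well as height and width. If the original is already symmetric and repeatable, you can keep it.

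Flagella can also contribute to the matrix, so retain them for questions about native architecture that depends on them.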